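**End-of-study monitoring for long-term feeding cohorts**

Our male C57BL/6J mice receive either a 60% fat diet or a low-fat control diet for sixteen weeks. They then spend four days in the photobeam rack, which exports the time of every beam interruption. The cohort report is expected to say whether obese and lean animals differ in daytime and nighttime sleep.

1. Measure sleep with EEG/EMG. Treating 40 seconds without a beam interruption as sleep can wipe out the extra hour or two that obese mice sleep daily.
2. Do not take agreement across cutoffs as confirmation, because 20, 30 and 50 seconds also miss the EEG result.
3. Present rack counts as locomotor activity, per mouse, by phase and two-hour bin. State that they leave sleep undetermined, since diet can affect sleep and movement separately.
4. Check any proposed shortcut against simultaneous EEG in both groups and phases, because the evidence is limited and offers no correction factor.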